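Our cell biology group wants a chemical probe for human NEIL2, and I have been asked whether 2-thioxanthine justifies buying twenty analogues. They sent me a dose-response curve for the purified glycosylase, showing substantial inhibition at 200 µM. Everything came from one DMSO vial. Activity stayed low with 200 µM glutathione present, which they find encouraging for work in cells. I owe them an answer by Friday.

Hold the order until the vial has had LC-MS and a retest with fivefold excess TCEP. I could otherwise be buying analogues of an inactive thione, since its disulfide, formed in DMSO, is what oxidises glycosylase zinc fingers. One equivalent of glutathione protects too weakly to exclude that.

I also need zinc-loss rates, so I'll monitor 5 µM NEIL2 with 100 µM PAR zinc dye at 500 nm, EDTA-free, comparing vial, vial plus TCEP, fresh DMSO-free compound and solvent. Evidence for release at such low doses is thin, so I'll measure activity in matched samples.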